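The sucrose preference test is meant to measure reward in mice, as sucrose solution drunk divided by all fluid drunk. An unfamiliar injection, even of saline, can increase water drinking, probably through stress. The total grows and preference drops, though the mice take about as much sugar as ever.

A pull-down measures binding, often as captured protein divided by the bait protein left on beads. With harsh washes, binding can itself help retain bait. Good binders then get larger denominators, which narrows their lead over defective ones.

In each, the experiment disturbs the quantity used for comparison, inventing an effect in one case and shrinking it in the other.

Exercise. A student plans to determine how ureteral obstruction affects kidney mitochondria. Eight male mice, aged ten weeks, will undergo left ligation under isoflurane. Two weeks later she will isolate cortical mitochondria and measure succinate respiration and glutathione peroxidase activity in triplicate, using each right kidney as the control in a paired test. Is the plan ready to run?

Solution. Her control lives in the animal being treated, so any response it makes will be credited, with the sign reversed, to the obstructed kidney. It has reason to respond, since it filters more and shares the circulation.

Both kinds of error are possible. At 14 days, the right kidney's succinate respiration can drop by about half. Like the bait, it moves with the measured quantity, so similar kidneys may both be impaired. Its mitochondrial glutathione peroxidase, however, can rise when the left kidney's does not. Like the extra water, this creates an apparent deficit.

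The plan is not ready. Drinking volumes can simply be analysed separately, but separating her two kidneys still supplies no normal value. She must add time-matched, sham-operated mice and process all three kidney groups together at equal protein. For each endpoint she should estimate all three contrasts with confidence intervals, keeping the pairing within animals, and measure the effect of obstruction against the shams.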